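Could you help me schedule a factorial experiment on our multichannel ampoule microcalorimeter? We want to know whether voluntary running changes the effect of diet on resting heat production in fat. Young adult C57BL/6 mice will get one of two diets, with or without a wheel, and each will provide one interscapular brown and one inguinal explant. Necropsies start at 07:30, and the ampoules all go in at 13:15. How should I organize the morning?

Put a 37 °C bath beside the necropsy bench, because the temperature at which your tissue waits affects the quantity you are comparing. Six hours in iced DMEM depresses basal heat in mouse brown and inguinal fat. That loss arises before loading, so using ampoules does not avoid it. Iced BIOPS, the mitochondrial preservation buffer, still leaves brown fat with only about half its baseline. Such tissue responds briskly to isoproterenol, so a positive control would give you false reassurance.

Warm DMEM largely preserves resting output in both depots. Make it up as high-glucose DMEM with GlutaMAX, HEPES and 1% BSA, and submerge every explant as soon as it is weighed. Rotate through your four groups so that none always waits longest. Include medium-only ampoules, allow your instrument its normal settling time, and test the diet by exercise interaction on blank-subtracted heat per gram, one depot at a time.

Keep the explants at 37 °C from 07:30 onward and load at 13:15, which brings even the first one in under six hours.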